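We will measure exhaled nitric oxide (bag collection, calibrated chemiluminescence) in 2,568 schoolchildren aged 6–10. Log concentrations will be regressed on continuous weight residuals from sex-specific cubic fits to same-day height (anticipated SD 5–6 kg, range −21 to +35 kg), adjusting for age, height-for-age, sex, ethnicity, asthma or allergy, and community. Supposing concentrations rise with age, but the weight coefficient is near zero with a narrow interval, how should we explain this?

Let's imagine that we report no weight effect and are wrong, despite perfect calibration. Which step could have hidden it? Calibration checks the analyser, but it cannot see how the child filled the bag. Faster exhalation lowers the concentration, so heavier children blowing harder could mask a real rise. That would need flow to track weight at the same age and height, and by just enough to cancel the effect. With the usual flow control, this is unlikely. Random differences in technique would mainly widen our interval.

Next we look at the single slope. Could a few extreme children be steering it? Our total squared spread in weight residuals is roughly 2,568 × 5.5², or 78,000 kg². A child at +35 kg supplies 1,225 of that, under 2%, so a handful would need very unusual readings to cancel a trend in everyone else. We could miss an effect confined to severe obesity, or a U shape, and a spline would show either, but neither is the likeliest source of a flat line.

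Then we ask what the residual means. We have removed the weight that goes with height, so we are testing heaviness for stature, and plenty of that variation remains. Assuming a residual SD of roughly 0.6 in natural log concentration, our 95% interval would be about ±2% per 5 kg. That makes the null informative.

So we take the result at face value: among otherwise comparable children, being heavier for height has little or no association with exhaled nitric oxide. This fits with the gas coming from airway epithelium. Growth enlarges the producing surface, whereas extra weight at a given height, largely fat, adds little to it. The age trend plausibly reflects airway growth and maturation, perhaps with accumulating allergic sensitisation, although this regression cannot separate those causes.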